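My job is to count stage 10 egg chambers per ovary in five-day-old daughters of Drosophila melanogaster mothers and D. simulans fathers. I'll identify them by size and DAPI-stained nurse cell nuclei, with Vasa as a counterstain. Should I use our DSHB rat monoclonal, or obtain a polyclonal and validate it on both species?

One antibody faces two species' proteins, and a selective reagent undercounts whatever it fails to recognise. RNase H likewise misses some RNA–DNA hybrids, probably because a stable fold in the neighbouring strand protects them. This monoclonal misses simulans Vasa, the only kind detectable in such hybrids from germarium through stage 3, so my occupied germaria may well look empty.

To mislead me, though, that gap would have to affect something I count. Germaria don't enter my total, and a stage 10 chamber is recognisable by its size and nuclei whatever the Vasa channel shows. Either antibody would give the same number. I'll use the monoclonal we have and count the chambers as planned.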